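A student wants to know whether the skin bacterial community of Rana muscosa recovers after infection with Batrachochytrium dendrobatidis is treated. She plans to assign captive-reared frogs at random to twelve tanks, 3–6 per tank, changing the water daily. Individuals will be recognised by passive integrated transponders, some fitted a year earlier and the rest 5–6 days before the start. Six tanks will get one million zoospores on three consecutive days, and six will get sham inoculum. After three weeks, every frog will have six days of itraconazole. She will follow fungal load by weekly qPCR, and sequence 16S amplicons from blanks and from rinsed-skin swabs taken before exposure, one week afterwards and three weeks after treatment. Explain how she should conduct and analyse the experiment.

Recovery means that exposed frogs first diverge from controls and then converge on them. Because itraconazole and time can both change skin bacteria, the reference must be sham frogs sampled on the same day.

Recent tagging might briefly disturb the skin or stress a frog, but the wound is small, the baseline swab follows tagging, and random assignment spreads recently tagged frogs across both treatments. It could add a little variation, but should not create a treatment difference, so the design can stand.

She should randomise treatments to tanks, handle all frogs alike, and use fresh gloves and separate equipment. The qPCR should confirm that exposed frogs become infected and then clear, while controls stay negative. She should mix treatments across sequencing batches, use the blanks to identify contaminants, and account for sequencing depth.

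Tankmates share microbes, so she has six replicates per treatment. She should model diversity with treatment, time and their interaction, including random effects for tank and frog. For composition, she should run PERMANOVA on tank-averaged profiles at each time point, check dispersion, and estimate how the separation changes, with confidence intervals.

A difference that appears during infection and shrinks to near the baseline level supports recovery, provided the interval is narrow enough to exclude a substantial remainder. A difference that persists after clearance means the community has not fully recovered within three weeks of treatment.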